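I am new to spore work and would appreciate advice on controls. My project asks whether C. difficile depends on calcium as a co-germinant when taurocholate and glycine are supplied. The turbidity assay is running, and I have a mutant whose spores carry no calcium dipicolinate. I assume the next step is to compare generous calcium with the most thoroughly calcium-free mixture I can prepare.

A flat germination curve after calcium removal has two possible explanations: the spores lost a signal, or they lost the much smaller, low-micromolar supply that apparently serves as a cofactor. Your comparison would confuse them.

Use everyday buffer, labeled "no added calcium," against millimolar CaCl2. A response in the former shows that the signal can be spared.

In other wells, raise EGTA gradually from zero to 50 µM and identify where germination first largely fails. Test that dose and equimolar calcium singly, together, and against neither. Recovery supports trace dependence unless calcium alone also stimulates.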